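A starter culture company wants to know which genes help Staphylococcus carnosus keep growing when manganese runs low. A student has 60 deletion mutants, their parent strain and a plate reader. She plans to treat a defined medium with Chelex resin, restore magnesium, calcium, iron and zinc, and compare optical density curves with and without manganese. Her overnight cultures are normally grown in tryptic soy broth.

**Question 1. Which ingredient could cost her real hits?**

Iron is the main risk. As little as 1 µM can rescue a mutant that copes poorly with manganese scarcity, so it would look normal with or without manganese. Many enzymes accept either metal, which is a plausible but untested explanation. The evidence for masking is limited to one gene in another species, so she should test iron separately in her organism.

**Question 2. How should she run and score the experiment?**

She should Chelex-treat RPMI containing 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂. Overnight cultures belong in this base, because rich broth lets cells stock up on metals. She then dilutes 1:100 into five conditions: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three together.

A pilot should include the parent and, ideally, a known sensitive mutant, since the parent alone cannot reveal masking. If the parent barely grows, she adds the smallest supplement that permits measurable growth and confirms that the mutant's defect survives.

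For each condition, she calculates R = mutant growth / parent growth from blank-corrected optical density before the plateau. Candidates have R below one in the base and nearer one with manganese. Those that iron also rescues stay on the list.

**Question 3. What must she do before calling a hit manganese-specific?**

The base lacks several metals, so she needs independent evidence. She can test whether removing the manganese importers worsens the defect, comparing against the importer-deficient parent. Alternatively, the metal-binding protein calprotectin should produce the defect while a variant unable to bind manganese should not.

She should then measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal suggests increased demand rather than poor uptake. Finally, she should retest with other carbon sources and oxidative stress, which can alter or even reverse a phenotype.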